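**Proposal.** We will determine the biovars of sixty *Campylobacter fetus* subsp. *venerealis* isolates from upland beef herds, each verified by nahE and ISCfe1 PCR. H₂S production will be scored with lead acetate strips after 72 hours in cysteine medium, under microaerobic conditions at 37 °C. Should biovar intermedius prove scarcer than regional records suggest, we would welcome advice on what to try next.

**Review.** Before sampling more herds, consider that each isolate gets just one chance to register. An endpoint that suits vigorous performers counts the leisurely ones as failures. Marrow cultures show this well: some progenitors yield hardly any dendritic cells at the customary week, yet peak in the third, probably because their development involves more steps.

Your equivalents are isolates that release H₂S slowly. They would be entered as biovar venerealis, lowering the intermedius count and suggesting a regional difference that may not exist.

Around 20% of intermedius isolates have not darkened the strip by 72 hours, so a negative then is only provisional, however good the growth. I would build the follow-up in from the start. Hold the sealed cultures and an uninoculated control for five days, which picks up most late producers. Then run L-cysteine transporter PCR on those still negative (714 bp for intermedius, 310 bp for venerealis). Where PCR says intermedius despite a white strip, favour PCR and report both.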